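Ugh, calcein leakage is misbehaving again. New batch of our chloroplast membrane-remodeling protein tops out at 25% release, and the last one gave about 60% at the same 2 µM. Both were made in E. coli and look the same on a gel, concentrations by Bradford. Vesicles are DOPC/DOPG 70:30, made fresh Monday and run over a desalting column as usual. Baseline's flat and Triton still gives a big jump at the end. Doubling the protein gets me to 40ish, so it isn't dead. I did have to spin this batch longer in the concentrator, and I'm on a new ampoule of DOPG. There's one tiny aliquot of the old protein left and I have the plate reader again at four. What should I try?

I suspect the longer concentration step aggregated some protein, which Bradford and a gel would still count. Your dose response suggests less than half the old potency. The new DOPG is the other main suspect, and your old aliquot can separate the two.

Before four, spin some new protein for 15 minutes at 4 °C, at 100,000 × g if possible or top microfuge speed otherwise. Run a Bradford before and after against the same standards. A big loss supports aggregation, though soluble inactive oligomers can stay up. Find any unconcentrated fractions too.

At the reader, use the same vesicles for old protein at 2 µM, spun new protein at 2, 4 and 8 µM, and any unconcentrated material. Match storage buffer volumes, and include buffer-only and Triton wells. Check the setup with new protein before committing the old aliquot.

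If old protein gives about 60%, it's the new prep. Gel filter it, and next time concentrate less, mixing between short spins. If both give about 25%, suspect the vesicles and remake them, ideally with another DOPG lot. Compare the raw Triton signal with earlier runs at the same gain first, because a higher value suggests more lipid per well, and simply diluting the vesicles may restore release.

If the new prep stays weak without signs of aggregation, co-purified E. coli lipid might be occupying its binding sites. A gel won't show that, so check a chloroform/methanol extract by thin-layer chromatography. If positive, try an on-resin CHAPS wash, then remove the detergent thoroughly, since it can cause leakage itself.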